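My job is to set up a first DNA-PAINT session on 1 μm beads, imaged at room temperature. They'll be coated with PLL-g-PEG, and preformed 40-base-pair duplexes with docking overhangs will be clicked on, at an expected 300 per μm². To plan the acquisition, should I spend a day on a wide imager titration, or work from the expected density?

Melting is no concern for duplexes this long at room temperature.

I do hesitate over treating a designed loading as the number that a probe will find. On streptavidin beads saturated with linker and hybridized afterwards, imagers can see a thousandth of capacity, possibly owing to crowding. Settings based on capacity then give almost no events.

But my strands are paired before attachment and clicked onto PLL-g-PEG, a preparation that gives roughly the expected counts. The wide search would buy me little.

I'll work from the density, which means about 940 sites per bead. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes should yield around 850 events each, so I'll book the session on that basis.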